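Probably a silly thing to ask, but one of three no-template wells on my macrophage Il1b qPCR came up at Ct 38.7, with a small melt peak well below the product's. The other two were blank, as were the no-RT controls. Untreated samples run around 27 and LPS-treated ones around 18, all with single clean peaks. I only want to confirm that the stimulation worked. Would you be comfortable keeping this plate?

Yes, I would keep it. A Ct of 38.7 with a small, low-melting peak in one no-template well is almost certainly primer dimer. It is nearly 12 cycles later than your untreated samples, and their clean melt curves show that it isn't contributing meaningfully.

The nine-cycle shift with LPS is roughly a 500-fold induction, assuming good efficiency and similar reference gene Cts, so your stimulation clearly worked. Note the odd well in your records and carry on without a rerun.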